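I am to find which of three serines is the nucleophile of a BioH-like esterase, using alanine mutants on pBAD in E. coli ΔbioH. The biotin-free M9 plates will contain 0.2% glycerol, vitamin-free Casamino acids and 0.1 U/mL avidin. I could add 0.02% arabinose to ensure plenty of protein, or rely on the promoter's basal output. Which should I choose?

Most people would ask about biotin carried over with the inoculum, but the avidin should mop that up.

I am more concerned that I expect an all-or-none answer from one small lesion. Interventions that supposedly abolish a function often just diminish it, and a sensitive readout reports the rest as success. Fly anatomists meet this when neurons stay labelled despite the repressor GAL80, probably because some cells have too little of it for their activator.

My readout is very sensitive, as a few hundred biotin molecules suffice for a cell. Given fifty times more enzyme, even the catalytic Ser-to-Ala mutant might grow, and I would cross off all three serines.

I will therefore let basal expression decide, as long as the wild type grows well on glycerol alone and the empty vector fails. Failing wild-type growth, I will raise arabinose from zero to the lowest effective dose. I will also streak on 0.02% arabinose, and on biotin without avidin for viability. A mutant that needs induction to grow fits loss of the nucleophile, as does one that fails on both biotin-free plates.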